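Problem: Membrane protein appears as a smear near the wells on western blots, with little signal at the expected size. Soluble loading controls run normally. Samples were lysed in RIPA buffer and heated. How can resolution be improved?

The likeliest cause is heating, which aggregates many membrane proteins even in SDS.

1. Split fresh lysate and compare 30 minutes at room temperature, 20 minutes at 37 °C and 10 minutes at 70 °C. Previously boiled samples rarely recover.
2. Ensure complete solubilisation and reduction with 2% SDS and 50 to 100 mM fresh DTT in the final sample.
3. Clear the lysate at 16,000 g for 15 minutes at 4 °C and load only 10 to 20 µg. If it is viscous, treat with nuclease first.

If the smear persists, add 4 to 8 M urea without heating, or extract in 1% DDM. For large proteins, use a 3 to 8% Tris-acetate gel. A remaining broad band that sharpens with PNGase F reflects glycosylation.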